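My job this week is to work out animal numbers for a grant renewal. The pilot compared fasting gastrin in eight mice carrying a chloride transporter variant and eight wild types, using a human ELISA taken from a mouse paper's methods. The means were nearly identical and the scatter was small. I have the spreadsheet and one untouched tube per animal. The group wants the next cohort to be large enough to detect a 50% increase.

Normally I would put the pilot's log-scale standard deviation into a power formula, but that assumes the readings follow mouse gastrin. A human kit can overlook even established hypergastrinaemia in mice, whatever its citations. Our tight scatter might be steady background, and I would then be budgeting for an experiment that cannot answer the question.

So first I need sera from several mice of a proven high-gastrin line, plus matched normals. I want exp(mean ln high − mean ln normal) near that line's known elevation, with its Welch interval, calculated on logs and transformed back, clearly above one. I'll also dilute high serum down to normal levels, because our target is modest. Spikes and linearity are worth checking, but both could pass without the kit recognising mouse hormone.

The warning rests on little evidence, so the kit may well pass. Then I can start from roughly 16s²/(ln 1.5)² mice per group for 80% power at two-sided 5% significance, where s is the log-scale standard deviation. Otherwise, the untouched tubes go for mouse-validated radioimmunoassay, and I'll take s from that.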